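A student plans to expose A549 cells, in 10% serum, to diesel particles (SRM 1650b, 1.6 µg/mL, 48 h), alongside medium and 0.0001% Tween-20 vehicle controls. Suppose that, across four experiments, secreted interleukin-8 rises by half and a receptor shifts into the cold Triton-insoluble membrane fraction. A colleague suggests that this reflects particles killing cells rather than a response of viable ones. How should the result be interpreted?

Your colleague's mechanism is possible in principle, since dying cells can release signals that induce interleukin-8 in their neighbours, and their proteins can aggregate into detergent-insoluble material. The question is whether this exposure would kill enough cells to do that. At ordinary medium depths, 1.6 µg/mL amounts to roughly 0.3 to 0.5 µg/cm², even if everything settles. A549 cells are robust, serum coats the particles and blunts their reactivity, and appreciable killing generally takes tens to hundreds of micrograms per millilitre. You are well below that range.

The readouts also fit living cells. Interleukin-8 is mostly made on demand, so there is little stored to spill on lysis, and a 50% rise suits mild oxidative or inflammatory signalling. A few dead cells would hardly shift the bulk distribution of a receptor, particularly as detached cells are washed away before extraction. The Tween-20 is no more convincing as a cause, since it is below 1 µM, is buffered by serum and has its own control.

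I would interpret the result as a modest inflammatory response of viable cells, accompanied by greater association of the receptor with detergent-resistant membrane. That is consistent with recruitment to rafts, although Triton insolubility alone doesn't prove raft residence or show that the shift drives the cytokine response. A cell count with dye exclusion in parallel wells would document viability for your colleague, and I would expect it to match the controls.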